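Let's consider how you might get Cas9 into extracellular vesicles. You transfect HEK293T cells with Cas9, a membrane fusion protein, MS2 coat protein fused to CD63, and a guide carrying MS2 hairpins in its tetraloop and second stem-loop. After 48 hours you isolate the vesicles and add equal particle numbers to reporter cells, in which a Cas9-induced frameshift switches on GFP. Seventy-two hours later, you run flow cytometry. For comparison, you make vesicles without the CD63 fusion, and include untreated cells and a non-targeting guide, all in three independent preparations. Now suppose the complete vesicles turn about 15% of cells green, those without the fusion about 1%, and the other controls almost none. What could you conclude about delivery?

A green cell tells us that Cas9 and its guide entered the cell, reached the nucleus and edited the reporter. Since untreated cells and the non-targeting guide give almost no signal, we can attribute the GFP to targeted editing.

We might wonder whether the MS2 hairpins weaken the guide, making delivery look poorer than it is. However, the tetraloop and second stem-loop protrude from Cas9 and generally tolerate these insertions, and 15% green cells shows that the tagged guide works. Both vesicle preparations also carry the same guide, so any modest loss of activity would be shared and could not explain the gap between them.

With particle numbers matched, the rise from 1% to 15% therefore reflects the contribution of the CD63 fusion, as we would expect if its MS2 coat protein recruits guide-bound Cas9 into vesicles. The residual 1% is consistent with a little passive loading. Because only some repair outcomes put GFP in frame, the green fraction is a lower bound on the fraction of cells receiving active Cas9.

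We can conclude that the complete vesicles deliver functional Cas9 and guide to at least about 15% of the cells, and that the MS2–CD63 fusion improves functional delivery roughly fifteenfold at this dose, as measured by reporter activation.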